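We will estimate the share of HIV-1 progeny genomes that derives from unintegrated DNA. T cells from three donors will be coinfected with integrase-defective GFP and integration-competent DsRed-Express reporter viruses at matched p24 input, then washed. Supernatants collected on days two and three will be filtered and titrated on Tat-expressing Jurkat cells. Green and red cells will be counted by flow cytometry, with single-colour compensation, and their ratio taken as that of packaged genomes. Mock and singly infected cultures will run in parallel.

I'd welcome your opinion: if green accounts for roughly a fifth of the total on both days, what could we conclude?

The estimate depends on green and red genomes having similar chances of being scored. GFP and DsRed-Express both mature within roughly an hour or a few hours, well inside a typical two-day titration, and Tat drives strong expression of either. Progeny from coinfected cells also share functional integrase regardless of the genome carried. For a true 1:1 mixture to appear as 1:4, green would have to be detected four times less efficiently, which is implausible with well-separated populations. A 20% bias in either direction would only move the estimate to about 17–24%.

Saturation is similarly modest in a titration. At 10% total infection, Poisson statistics imply that only about 5% of infected cells receive multiple hits. Virions containing both genomes generally yield one provirus, with either marker about equally likely, so they preserve the ratio.

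Timing could matter if rescued green genomes integrated in a second round and produced further progeny. With a cycle of roughly one to two days, that contribution should be small on day two and larger on day three. An unchanged share gives no sign that it dominates.

The reasonable conclusion is that roughly a fifth of the infectious progeny genomes derive from unintegrated DNA, about one green for every four red, and that this share holds across both harvests. Provided the green-only cultures transmit little, this shows substantial rescue by the integrating virus. The figure applies to these input doses and this frequency of coinfection, and need not hold in vivo.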